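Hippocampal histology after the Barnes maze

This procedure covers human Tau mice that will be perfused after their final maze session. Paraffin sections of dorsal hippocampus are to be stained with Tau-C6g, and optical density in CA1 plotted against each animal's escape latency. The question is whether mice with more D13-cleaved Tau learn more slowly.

1. Include wild-type brain in every batch. Tau-C6g stains it despite the reported absence of the epitope from mouse Tau, so density alone cannot establish cleavage.
2. Omit primary antibody on adjacent sections and eliminate any background, because detection reagents might contribute.
3. Preadsorb separately with Caspase-6-digested and undigested Tau. Only the digest should remove a cleavage-specific signal.
4. Never classify mice as cleavage-free from an empty blot lane. Blots detect recombinant digests, but may not detect cleavage in brain.
5. Plot density against latency only if wild-type brain is blank and step 3 passes.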